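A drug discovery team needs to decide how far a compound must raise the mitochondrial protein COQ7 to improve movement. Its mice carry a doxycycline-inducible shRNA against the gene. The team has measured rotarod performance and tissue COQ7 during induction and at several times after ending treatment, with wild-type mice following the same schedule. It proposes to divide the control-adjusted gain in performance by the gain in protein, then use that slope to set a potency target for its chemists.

Start with what generates a score. Let P be protein as a fraction of normal, and let D equal 1 on doxycycline and 0 off it. A simple local model is:

Score = a + bP − cD − kD(1 − P).

Here c is the drug's cost to any mouse. Because doxycycline inhibits mitochondrial translation, k allows an extra cost in deficient animals.

Withdrawal raises protein from P₀ to P₁ and sets D to zero. Knockdown mice gain b(P₁ − P₀) + c + k(1 − P₀), whereas wild-type mice gain c. Subtraction gives the genotype × withdrawal interaction, and the proposed slope becomes:

b + k(1 − P₀)/(P₁ − P₀).

With positive k, drug relief is credited to COQ7, most severely when little protein returns. The chemists could receive far too low a target.

Changing P while holding D at 1 instead gives (b + k)(P₁ − P₀), which vanishes unless protein rises. That dictates the experiment:

1. Put shRNA-resistant COQ7 cDNA in an AAV that reaches the affected cells. Pilot doses to approach normal expression without cardiac overload.
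2. Randomize impaired mice, balanced for performance, to restoring or empty vector on unchanged doxycycline. Include lower doses to map the response.
3. Add withdrawal, medicated non-knockdown, uninduced transgenic and healthy vector-treated groups.
4. Record weight and rotarod scores for about twelve weeks. Measure neural, heart and muscle protein initially, early and finally, with coenzyme Q and neuron counts.

A vector benefit supports protein rescue. Recovery confined to withdrawal suggests drug relief, provided delivery, overexpression and neuron loss do not explain the vector's failure.

The vector slope still includes protection against doxycycline, so estimate k before fixing a target. Support for a positive k is sparse and inconsistent across laboratories. Check it by comparing the drug's effect in healthy mice with its effect in mice made COQ7-deficient independently.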